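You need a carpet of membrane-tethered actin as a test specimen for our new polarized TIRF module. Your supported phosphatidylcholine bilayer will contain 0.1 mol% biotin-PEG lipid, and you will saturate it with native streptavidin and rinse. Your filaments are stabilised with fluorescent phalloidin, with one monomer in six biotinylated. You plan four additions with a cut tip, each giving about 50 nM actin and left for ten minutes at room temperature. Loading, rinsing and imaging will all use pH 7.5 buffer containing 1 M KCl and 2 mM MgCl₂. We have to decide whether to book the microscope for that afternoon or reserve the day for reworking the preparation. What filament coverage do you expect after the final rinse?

At 0.1 mol%, the upper leaflet carries roughly 1,400 biotins per square micrometre, enough for a streptavidin about every 40 nm. Each should generally have sites left facing the solution, and your filaments offer about sixty biotins per micrometre. A filament that lands can therefore make many attachments, and rinsing beforehand removes the free streptavidin that would otherwise block or bundle it.

The 1 M KCl is the unusual ingredient. It would undermine attachment that relied on charge, but biotin binding tolerates high salt, and screening should reduce any repulsion between actin and streptavidin. The phosphatidylcholine bilayer should remain intact. Bare actin at 50 nM would be liable to depolymerise, but phalloidin strongly suppresses that, and 2 mM magnesium is too little to make bundling likely.

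Supply also looks adequate. Each addition contains about 0.08 micrometres of filament per cubic micrometre, and diffusion should deliver filaments from the nearest ten to twenty micrometres in ten minutes. Four rounds could thus deposit several micrometres of filament per square micrometre, with gaps approaching the optical resolution.

The camera will see dye near the glass, whether or not it belongs to tethered actin. Free phalloidin and untethered filaments could both contribute, but the rinse should remove them, and you have no crowding agent to hold loose filaments down. Actin stuck to bilayer defects should be a minor, patchy contribution. Conversely, filaments could look sparse under one polarization because their dyes are poorly aligned with it, which is the very effect your module should detect. Phalloidin dissociation could dim the carpet gradually, but is unlikely to erase a freshly rinsed specimen.

I expect a dense, fairly continuous network across the field after the final rinse, on the order of a few micrometres of filament per square micrometre, although the actin will physically occupy only a few percent of the membrane. Book the microscope for that afternoon, and do the final rinse shortly before imaging to limit label loss. I am fairly confident you will have a usable carpet, and less sure of its exact density, which depends on filament length and mixing.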